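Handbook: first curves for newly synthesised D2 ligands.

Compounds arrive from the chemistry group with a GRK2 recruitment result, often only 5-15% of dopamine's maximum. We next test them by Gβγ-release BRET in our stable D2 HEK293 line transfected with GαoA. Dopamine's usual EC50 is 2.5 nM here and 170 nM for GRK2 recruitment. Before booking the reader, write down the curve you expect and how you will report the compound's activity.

1. Write down a maximum of 95-100%, even for the faintest recruiter. Dopamine's roughly seventyfold shift signals a receptor reserve that lets weak activation fill the sensor's range. A cautious intermediate guess can fall tens of points short.

2. Dose up to about 10 µM and leave the top unconstrained. Weak agonists shift less in potency than dopamine, and the fit must be able to contradict your prediction.

3. Put aripiprazole on every plate. Other groups do not always find saturation, so verify it. When this weak agonist equals dopamine, height cannot rank efficacy.

4. Report efficacy from Gαi1 activation or arrestin recruitment, because lower amplification preserves differences between ligands.

5. Match read times and fix GRK2 levels, since binding kinetics and kinase abundance both distort pathway comparisons.

6. For bias, fit the operational model per pathway with shared system maximum and slope. Subtract dopamine's transduction coefficient, log(τ/KA), from the compound's to cancel system amplification. Require a significant difference between pathways, and check it with Gαi1, where it may disappear.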